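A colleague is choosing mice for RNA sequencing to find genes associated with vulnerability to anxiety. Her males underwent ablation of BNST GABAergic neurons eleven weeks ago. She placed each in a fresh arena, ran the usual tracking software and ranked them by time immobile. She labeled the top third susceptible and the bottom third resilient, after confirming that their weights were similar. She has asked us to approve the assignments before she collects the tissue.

Immobility this long after a BNST ablation can come from epilepsy, which may develop within a month or two. The tracker counts fearful freezing, motionless seizures and postictal suppression alike. Her ranking could therefore sort mice by recent seizures, and since seizures themselves alter gene expression, the resulting genes might have little to do with anxiety. Similar weights offer no protection.

Tissue collection should wait. She should review the arena and transfer footage blind, then obtain synchronized video and EEG from ablated and control mice over several home-cage days, a transfer and a new arena session. Recording that session matters most, because novelty appears to provoke attacks, although this rests on informal observation.

Using baseline and control traces to set thresholds, she should check every immobile bout for spikes or large discharges followed by flattening. She can then report seizure incidence and rebuild the ranking with and without the intervals from onset to EEG recovery.

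Excluding those intervals will not remove epilepsy from the tissue, and short recordings can miss affected mice. If seizures appear, earlier testing or acute reversible inhibition, still with EEG, is a better basis for sequencing.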